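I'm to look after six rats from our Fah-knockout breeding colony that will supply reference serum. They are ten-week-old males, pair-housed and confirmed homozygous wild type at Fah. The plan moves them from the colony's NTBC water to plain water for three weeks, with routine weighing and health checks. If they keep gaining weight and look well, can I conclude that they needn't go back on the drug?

This resembles trusting a sign of safety established in another species. Such a sign can mislead wherever the underlying damage runs at a different pace. Weight guides NTBC rescue adequately in Fah-deficient mice, but deficient rats decline faster, without dependable warning from the scales. They need a calibrated calendar, such as seven days at 0.2 mg/L and four at 5 mg/L.

There must be an injury for weight to miss, however. NTBC protects against metabolites that accumulate when the Fah enzyme is absent, and these rats have two working copies of its gene. Withdrawal starts no such injury.

I can accept the ordinary reading, leave them on plain water, and collect the serum as planned.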